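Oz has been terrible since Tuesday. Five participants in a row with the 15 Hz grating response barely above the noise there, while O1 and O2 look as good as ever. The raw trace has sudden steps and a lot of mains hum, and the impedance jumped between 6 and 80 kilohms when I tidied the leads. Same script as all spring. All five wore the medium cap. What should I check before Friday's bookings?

Your best bet is a broken Oz lead or electrode joint on the medium cap, given the impedance jumping when you moved the wires. Check in this order:

- Put Oz, O1, reference and ground in saline and flex the Oz lead along its length. Steps on Oz alone confirm the fault, so replace that electrode.
- Inspect, dry and reseat the connector. If Oz also fails with another cap, suspect the shared cable or amplifier input and use a spare.
- Clean off any dried gel, and replace the electrode if it is corroded.

If it isn't fixed by Friday, put a loose electrode at Oz or use another cap that fits. The five recordings should be usable from O1 and O2, provided you analyse everyone alike and exclude Oz from any average reference.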